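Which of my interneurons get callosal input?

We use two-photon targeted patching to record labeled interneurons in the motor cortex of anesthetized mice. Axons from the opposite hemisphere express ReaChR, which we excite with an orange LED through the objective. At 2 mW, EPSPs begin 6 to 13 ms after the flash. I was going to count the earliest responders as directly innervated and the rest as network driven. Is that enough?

Sorting those onsets now could put connected interneurons in the wrong group, because weak light delays direct EPSPs into the range of indirect ones. You need brighter flashes and an independent test of where the boundary lies.

Deliver about 20 mW beneath the objective, in a field about 400 µm wide, for 2 ms. Measure onsets, then add 1 mM tetrodotoxin (TTX) to the surface. When the cell stops spiking to injected current, flash again. With ReaChR, as with ChR2, direct EPSPs persist in vivo and network-driven ones are lost. You can leave out the convulsant 4-aminopyridine used in slices. Avoid slice-strength TTX, which may not silence deep cells.

Test around 15 interneurons and find the pre-TTX onset that best divides the two outcomes. Expect about 5 ms, although the supporting evidence is narrow and your own calibration should decide. Provided overlap is slight, later cells need only a latency measurement at the same LED settings. Also confirm that glutamate antagonists abolish surviving responses, and that no local cell bodies express ReaChR.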